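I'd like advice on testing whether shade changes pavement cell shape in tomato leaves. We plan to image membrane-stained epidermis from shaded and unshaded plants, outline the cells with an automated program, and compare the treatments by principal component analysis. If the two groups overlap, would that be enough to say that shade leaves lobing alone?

Automated measurements can overlap in a PCA even when hand tracing shows increased lobing. This happens with PaCeQuant in Arabidopsis cotyledons, so check for it in tomato. Overlay the detected boundaries on your images. In a few coded fields per treatment, trace every in-focus cell touching a diagonal, then compare circularity (4π × area / perimeter²) and solidity (area / convex hull area) between methods. If they agree, keep the automated values. If they diverge, trace the remaining fields too. Test each measure separately, and report no change only if plant-level confidence intervals exclude a meaningful effect.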